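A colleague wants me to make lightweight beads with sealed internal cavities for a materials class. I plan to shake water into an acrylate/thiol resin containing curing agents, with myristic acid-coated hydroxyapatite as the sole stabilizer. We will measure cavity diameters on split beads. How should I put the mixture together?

I'll disperse all the particles in the resin before adding water, as usual. Timing becomes a concern when these particles share the work with a surfactant, which goes in just before the last water portion to give stable, open foam. That result varies from lab to lab, so it would call for a check of my own. Here the particles work alone, leaving no surfactant addition to schedule, and sealed cavities are what we want. I'll go ahead with shaking, curing and measuring.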